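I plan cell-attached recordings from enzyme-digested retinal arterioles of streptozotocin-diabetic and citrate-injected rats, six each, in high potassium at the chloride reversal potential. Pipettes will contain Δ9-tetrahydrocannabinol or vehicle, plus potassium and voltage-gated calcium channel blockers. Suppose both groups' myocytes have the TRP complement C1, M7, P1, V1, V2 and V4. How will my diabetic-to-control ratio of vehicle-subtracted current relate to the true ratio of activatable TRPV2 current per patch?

My first question is what else Δ9-tetrahydrocannabinol could open, since vehicle subtraction removes background current but keeps any off-target response. It can activate TRPA1 and TRPV3, but neither is in the stated complement, and a cell-attached patch samples only that myocyte's membrane. Of the channels present, TRPV1 responds little to this cannabinoid, TRPV4 is at most weakly responsive, and C1, M7 and P1 have no established activation comparable to that of TRPV2. To distort the ratio much, one would have to carry a sizeable share of the evoked current and change differently with diabetes. That seems unlikely, particularly with potassium and calcium channels blocked and chloride current minimised at its reversal potential.

Next I wonder about driving force. Diabetes could alter the resting potential, which adds to the voltage across a cell-attached patch. High potassium brings both groups close to zero, however, so a residual difference of a few millivolts should mean only a small percentage error at a holding potential tens of millivolts from the cation reversal potential.

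Then I consider the digestion, which could damage channels or change their surface availability. An equal fractional loss would cancel in the ratio. Diabetic vessels may have thicker basement membranes, but a gigaseal requires exposed membrane in either group, and I have no particular reason to expect substantially different TRPV2 damage under matched digestion.

I therefore expect the diabetic-to-control ratio of vehicle-subtracted current to approximate the true ratio of activatable TRPV2 current per patch, with no substantial bias in either direction. If diabetes halves that current, I should see roughly 0.5, given comparable pipette sizes and suction and with silent patches included. The ratio won't tell me whether channel number, open probability or unitary current has changed.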